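Screening drugs on cultured heartworm larvae is supposed to identify doses that immobilise the parasite. However, larvae of the same age from an animal may keep moving at many times those doses, probably because culture produces feeble worms. The general point is that a convenient preparation can make an organism seem an easier target than it is.

**Exercise**

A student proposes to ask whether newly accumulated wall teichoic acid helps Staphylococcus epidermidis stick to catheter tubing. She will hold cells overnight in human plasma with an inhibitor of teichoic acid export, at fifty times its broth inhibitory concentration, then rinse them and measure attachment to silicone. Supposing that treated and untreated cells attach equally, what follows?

**Solution**

The fiftyfold margin was established outside the environment of interest, and margins of that kind can vanish under more natural conditions. Her broth cultures stand in for the feeble larvae. If cells in plasma are less responsive, they may accumulate polymer regardless, and she could wrongly rule out its contribution.

For this species that is only a suspicion, but a relative supports it. In S. aureus in serum, the export inhibitor targocil leaves D-alanylated teichoic acid above broth levels even at 128 µg/ml, while the first-step inhibitors tarocin A1 and tunicamycin prevent the rise. The explanation is unknown.

Equal attachment is therefore inconclusive. She should compare her inhibitor with tarocin A1 and tunicamycin, trying 64 and 128 µg/ml respectively and checking that cells survive. She should measure polymer and D-alanine per cell in these cultures, in untreated plasma and in broth. Attachment becomes interpretable only if plasma causes a rise and a treatment demonstrably prevents it.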